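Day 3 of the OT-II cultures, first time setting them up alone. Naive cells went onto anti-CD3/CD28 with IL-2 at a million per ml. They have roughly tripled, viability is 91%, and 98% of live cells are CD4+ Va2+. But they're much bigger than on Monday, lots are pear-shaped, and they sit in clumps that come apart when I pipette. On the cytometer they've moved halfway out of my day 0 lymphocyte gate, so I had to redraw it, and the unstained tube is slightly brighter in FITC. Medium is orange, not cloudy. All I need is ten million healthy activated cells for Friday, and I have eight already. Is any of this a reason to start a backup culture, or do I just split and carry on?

Just split and carry on. These sound like healthy activated T cells, and nothing here calls for a backup culture.

Activated cells grow into large blasts, become pear-shaped as they polarise and crawl, and form loose clusters. Their size explains the move out of your day 0 gate, so you were right to redraw it. Blasts are also more autofluorescent, particularly in FITC, so use unstained cells from the same day to set your gates. Orange, clear medium simply means they are ready for feeding.

Today, resuspend them and move them to an uncoated plate or flask, since three days of stimulation is enough and longer can cost you viability. Seed at about 0.5 million per ml, which is 16 ml for your eight million, in warm complete RPMI with 50 µM 2-mercaptoethanol. Add fresh IL-2 for the whole volume at your usual concentration, typically 20 to 100 U/ml. Rinse the old wells and check them under the microscope, because blasts cling to coated plastic.

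Count daily and dilute back to 0.5 million per ml whenever they approach two million per ml or the medium starts turning yellow. They usually double at least daily at this stage, so you should pass ten million tomorrow, and the main job is keeping them from getting crowded. Feed them the day before you need them, and on Friday harvest about 20 to 30% extra to cover washing losses.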